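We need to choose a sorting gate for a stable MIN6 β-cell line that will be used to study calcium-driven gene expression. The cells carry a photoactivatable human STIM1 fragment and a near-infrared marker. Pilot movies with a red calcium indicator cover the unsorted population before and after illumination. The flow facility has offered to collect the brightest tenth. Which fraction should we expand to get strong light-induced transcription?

Work backward from transcription. It depends on calcium entry, which requires both the introduced fragment and native Orai channels. The sorter sees only the fragment's marker. A brighter gate therefore selects more actuator without selecting more channel.

That imbalance can accompany smaller calcium responses, so the top tenth could found your weakest line. The evidence comes from a single β-cell line and the mechanism is unsettled, so derive the gate from your own movies.

For every marked cell, however dim or unresponsive, compute R = (F − F0)/F0, using its unstimulated signal as F0 and its signal about 100 seconds into illumination as F. Graph R against brightness and run a two-sided correlation test. Graph the baseline too, because elevated resting calcium reduces R.

If R declines, collect the dimmer range where it peaks. Alternatively, rebuild with human Orai1 on the same transcript, which should make the gate matter much less, and verify that bright cells now respond. Before expanding either population, check for leak by scoring nuclear NFAT in cells fixed in darkness.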